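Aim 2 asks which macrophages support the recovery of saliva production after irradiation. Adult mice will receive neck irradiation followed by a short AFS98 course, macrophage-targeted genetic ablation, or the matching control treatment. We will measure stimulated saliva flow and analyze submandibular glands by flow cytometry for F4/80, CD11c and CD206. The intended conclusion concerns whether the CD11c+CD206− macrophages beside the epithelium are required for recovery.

Establish what the antibody removes in our irradiated mice before assigning any saliva defect to one subset. Marked CD11c+ depletion is expected, but CD206+ cells persist in some laboratories and decline substantially in others. The reasons are untested, so selectivity must be checked locally.

A pilot will match the main experiment in dose, route, sex, age and harvest day. For each subset, retention will equal absolute cells per treated gland divided by cells per isotype gland. Total counts would mainly track the dominant population, and the CD206+ percentage could rise even while those cells were being lost. Sections stained for IBA1 and CD163 will provide a check independent of digestion. Until then, cell collections will be budgeted at 0.05–0.2 retention for both subsets.

If counts and imaging confirm CD206+ sparing, a defect shared with ablation of both subsets will implicate CD11c+ cells. It will not exclude a CD206+ contribution, and surviving cells may be transcriptionally altered.

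If both populations fall markedly, we will report an effect of macrophage depletion without attributing it to either subset.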